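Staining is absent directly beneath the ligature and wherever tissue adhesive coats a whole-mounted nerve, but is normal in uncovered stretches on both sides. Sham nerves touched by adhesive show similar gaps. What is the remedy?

Leave out the adhesive, or keep it well away from the nerve. The matching gaps in shams implicate the glue, most likely because it seals out antibodies. The ligature also blocks access and squeezes axoplasm aside, so a narrow blank beneath it is expected.

- For new operations, secure the ligature with a double knot alone and suture the wound. If glue is essential, apply a tiny drop to the outside of the closed incision.
- After fixation, photograph the tie's position, then cut and remove the thread before staining.
- For existing preparations, soak off the coverslip, peel away the glue under buffer, and repeat both antibodies with about 0.5% Triton. Acetone softens stubborn cyanoacrylate, but test it on a sham first.
- If the glue won't come off cleanly, cut 15 to 20 µm longitudinal cryosections and stain those, which exposes the axons directly.

Restain one stripped sham first. If the gap fills in, the problem was access. If it persists even in sections, the glue probably injured the nerve or hindered fixation, and you'll need fresh preparations without it.

When measuring accumulation, use equal, glue-free windows on either side of the constriction. Exclude nerves where coating still hides the first few hundred micrometers, since that is where transported material collects.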